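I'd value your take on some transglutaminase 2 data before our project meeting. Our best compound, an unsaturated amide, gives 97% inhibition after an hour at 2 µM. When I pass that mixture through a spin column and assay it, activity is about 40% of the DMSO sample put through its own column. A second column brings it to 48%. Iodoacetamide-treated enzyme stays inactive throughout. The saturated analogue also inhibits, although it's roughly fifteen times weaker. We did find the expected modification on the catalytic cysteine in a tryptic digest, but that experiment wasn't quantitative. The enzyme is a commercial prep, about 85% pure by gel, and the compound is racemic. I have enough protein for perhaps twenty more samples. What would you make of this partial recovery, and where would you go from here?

My best bet is that about half the enzyme is covalently modified after an hour, with the rest inhibited reversibly. A mild Michael acceptor can inhibit almost fully within minutes yet need hours to become irreversible. The saturated analogue shows that the scaffold binds unaided, the second column adds little, and a digest can detect even minor labelling.

1. Slow bond formation is likeliest, and predicts less recovery with longer incubation. One enantiomer may also bind without reacting and slow the other down.
2. A reversible adduct or slow dissociation would make activity keep rising after desalting, which could explain the move from 40% to 48%.
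3. Residual free compound could contribute, in which case a desalted compound-only sample will inhibit fresh enzyme.

I'd spend twelve samples on one-hour, four-hour and twelve-hour incubations at 2 µM, in duplicate with equally aged DMSO controls, using fresh columns. The last point only counts if its control retains good activity. Assay each eluate immediately and again two and six hours later. Use two more for compound-only controls and two for intact mass at the longest usable time, treated and untreated, leaving four spare. Keep calcium and reductant constant, since TG2 needs to be open and reduced to react, and make sure compound is well in excess of enzyme.

Recovery falling towards zero, with a matching adduct and no rebound, supports slow irreversible inactivation. If it is still falling, use the spares for a later point. If inactivation stalls near half, check compound stability in your buffer, especially with DTT, then test the separate enantiomers.

At the meeting, I'd describe it as a potent inhibitor with evidence of covalent modification, whose extent and permanence are still being measured.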